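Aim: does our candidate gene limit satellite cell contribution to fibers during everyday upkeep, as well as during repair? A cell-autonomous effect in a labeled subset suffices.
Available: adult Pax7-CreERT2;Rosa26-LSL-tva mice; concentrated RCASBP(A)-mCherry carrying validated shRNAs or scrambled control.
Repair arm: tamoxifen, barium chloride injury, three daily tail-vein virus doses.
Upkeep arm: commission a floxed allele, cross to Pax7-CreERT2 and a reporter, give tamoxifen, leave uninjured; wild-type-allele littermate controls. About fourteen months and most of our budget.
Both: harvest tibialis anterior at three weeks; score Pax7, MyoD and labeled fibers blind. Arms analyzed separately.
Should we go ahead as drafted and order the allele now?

Tamoxifen switches on the TVA receptor in satellite cells, and any side effects on muscle are shared by the treated controls. Barium chloride destroys fibers, but it also drives satellite cells into division and makes local vessels leaky, both of which favor infection. Scrambled virus controls for infection itself, so the repair arm looks reasonable.

Does the virus actually need that injury? The expensive upkeep arm seems to assume so, presumably because retroviruses are expected to require dividing cells. But RCAS derives from an avian alpharetrovirus, which is less strictly dependent on mitosis than murine leukemia virus and can integrate in some nondividing cells, although less efficiently. Satellite cells in uninjured adult muscle also occasionally activate and divide as part of upkeep. Low efficiency is therefore a real risk, but failure is not a given.

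What else does tail-vein delivery impose? It dilutes the virus and leaves it to cross intact endothelium and basal lamina, which could reduce labeling further. Yet the stock is concentrated, entry is restricted to TVA-expressing cells, and a labeled subset is all you need. Whether that subset is large enough cannot be settled by argument.

The mCherry marks infected cells, but after fusion it spreads into a large fiber and may become faint. A useful trial must therefore show scorable fibers as well as labeled Pax7-positive cells. The floxed allele would avoid the delivery problem and give a more complete loss of function, but fourteen months and most of the budget is a steep price when the mice and validated shRNAs already in hand might answer the question.

Hold the order and proceed with the repair arm. Alongside it, give a few uninjured, tamoxifen-treated mice the same three doses of scrambled virus, and harvest at three weeks. If labeled satellite cells and fibers are numerous enough for a comparison with practical group sizes, run the upkeep arm with the shRNAs and skip the allele. If they are too sparse, commission it then, having lost only about five or six weeks.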